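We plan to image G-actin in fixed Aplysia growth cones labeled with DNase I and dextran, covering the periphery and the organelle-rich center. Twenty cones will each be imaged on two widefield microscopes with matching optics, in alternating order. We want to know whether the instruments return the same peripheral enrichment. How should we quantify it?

You are using a whole signal to represent one component, which overstates that component if others contribute. Chemists working with partly light-oxidized triarylamine amides meet this when they attribute all loss of an infrared band to hydrogen bonding, although light-generated radicals also deplete it, probably by associating with neutral molecules. DNase I likewise labels filament pointed ends and mitochondria, and the mainly central residue probably understates peripheral enrichment. Measuring that residue takes sister cells extracted alive.

But it misleads only when the ratio is used to infer the true monomer distribution. Your microscopes will view the very same cones, with the same probe on the same sites, so extra binding cannot create a disagreement between them.

Use the ordinary ratio, with no extracted group. Subtract background, draw identical regions, mask pixels with negligible dextran, and divide DNase I by dextran. Then compare the peripheral-to-central values between instruments, cone by cone.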